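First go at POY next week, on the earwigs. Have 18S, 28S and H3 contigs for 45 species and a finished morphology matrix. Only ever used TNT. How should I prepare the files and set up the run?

Give POY only the ambiguous parts of 18S and 28S unaligned, the rest and H3 as prealigned, and the morphology as a simple TNT xread file. POY chooses alignment and tree together, so unaligned bases can shift to suit morphology and hide conflict, even under equal costs. Use identical taxon names throughout, without spaces, and check that character ordering survives import.

Trim the primers, make a rough MAFFT alignment of each ribosomal gene, and adjust it to an insect secondary structure model, confirming stems by compensatory substitutions. Keep confidently aligned regions with their gaps, coding unsequenced stretches as missing. Save each ambiguous region as its own FASTA without gaps, keeping variable stem tips with their loops and different helices apart. Code a helix's presence or absence as one character, and exclude bases of novel helices lacking counterparts.

Leave a species out of any fragment it lacks, and trim ragged ends or split them off, so they aren't counted as deletions. H3 should translate without stops and be equal in length throughout, padded with Ns if necessary.

A first script, with your own filenames, would be:

```
read("18S_var*.fas", "28S_var*.fas")
transform(tcm:(1,1))
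read(prealigned:("rRNA_fixed.fas", tcm:(1,1)))
read(prealigned:("H3.fas", tcm:(1,1)))
read("morph.ss")
set(root:"Outgroup_name")
report("check.txt", data, cross_references)
search(max_time:0:1:0)
select()
report("trees.tre", trees:(total))
report("consensus.txt", consensus)
exit()
```

That gives an hour of building, swapping, ratcheting and fusing, rather like xmult but much slower. Look at check.txt first, because a misspelled name becomes an extra taxon. Then run several overnight searches until the best cost recurs independently.

Start with equal costs, then try gaps and transversions at two and four times the transition cost in the ambiguous regions only. Weight morphology by the molecular tree length under each scheme divided by that under equal costs. Report which clades survive, since raw lengths aren't comparable across schemes. For support, use Bremer values, since POY resamples whole fragments and jackknifing the implied alignment in TNT favours the tree that produced it.

Structural alignments can be wrong, and morphology can still influence the ambiguous regions, so run the fixed sites, all DNA and morphology separately. Be suspicious if strong molecular clades vanish on combining.

I'd also run the MAFFT alignment with morphology in TNT. It shows which groups depend on the alignment method and gives you a fallback. Start the structural alignment and try installing POY this week, as it's old software and can be awkward on current systems.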